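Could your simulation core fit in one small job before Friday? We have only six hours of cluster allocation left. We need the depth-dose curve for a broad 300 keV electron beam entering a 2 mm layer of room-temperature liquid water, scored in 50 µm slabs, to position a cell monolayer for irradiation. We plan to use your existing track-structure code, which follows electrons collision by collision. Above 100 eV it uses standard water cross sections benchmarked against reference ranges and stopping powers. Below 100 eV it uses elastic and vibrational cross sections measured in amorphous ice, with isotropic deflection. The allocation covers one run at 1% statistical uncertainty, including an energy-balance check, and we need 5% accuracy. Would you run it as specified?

The one mismatch between the model and your target is that the slowest electrons are treated as moving through amorphous ice, with isotropic deflection, while your sample is liquid. What matters is whether that can move energy from one slab to another.

Electrons below 100 eV are numerous and handle a substantial share of the deposited energy, so they cannot be dismissed as rare. However, they typically stop within nanometres to tens of nanometres. Your slabs are 50,000 nanometres thick. Even a tenfold error in that travel would affect only a thin margin at each boundary, with transfers in the two directions largely cancelling. The phase and angular assumptions could matter for radical yields or DNA-scale damage, but they have no credible route to a 5% error in this curve.

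The shape is instead set by the slowing and scattering of fast electrons, where your code uses standard water cross sections with benchmarked ranges and stopping powers. From general knowledge, the path length of a 300 keV electron in water is about 0.8 to 0.9 mm. The 2 mm layer therefore stops the beam, its far boundary is irrelevant, and roughly seventeen slabs span the range, enough to resolve the broad maximum. Bremsstrahlung takes well under one percent of the energy, so its treatment cannot consume your tolerance either.

Collision-by-collision transport is expensive, but you have already established that the allocation covers 1% statistics and an energy-balance check. Relative noise will be greater in the extreme tail, where little dose remains and you would hardly position cells. Replacing the low-energy data or splitting the time for a sensitivity test would spend your only run on an effect far below the scoring resolution.

I am confident the ice approximation is harmless here and that the calculation suits your accuracy requirement. Yes, I would run it exactly as specified.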